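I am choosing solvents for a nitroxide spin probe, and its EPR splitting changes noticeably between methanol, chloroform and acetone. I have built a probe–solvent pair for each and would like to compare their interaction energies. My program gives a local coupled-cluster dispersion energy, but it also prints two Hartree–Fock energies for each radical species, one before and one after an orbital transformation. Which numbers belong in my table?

Take the earlier, unrestricted (UHF) values. The transformation produces quasi-restricted orbitals, which your dispersion calculation needs, but their energy need not enter the total. In this scheme, called HFLD, subtract the counterpoise-corrected UHF energies of probe and solvent from that of the pair, then add dispersion.

UHF is a sensible default because it generally matches restricted references and does better for hydrated aromatic radical cations. Its troubles in MP2 are no guide here. Add restricted totals only if the probe or pair shows strong spin contamination, with ⟨S²⟩ roughly 0.2 or more above 0.75.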